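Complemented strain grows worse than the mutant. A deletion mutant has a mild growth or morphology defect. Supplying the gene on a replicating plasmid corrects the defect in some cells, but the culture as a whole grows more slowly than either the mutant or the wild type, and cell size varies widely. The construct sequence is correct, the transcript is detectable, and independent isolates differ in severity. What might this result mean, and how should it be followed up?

The likeliest explanation is too much gene product. A multicopy plasmid can overshoot native expression, so cells with a suitable dose are rescued while others divide abnormally. Copy-number variation and emerging suppressors would explain the differences between isolates. Plasmid or antibiotic burden comes next, followed by an imbalance with neighboring genes caused by a polar deletion.

1. Compare mutant and wild type, each carrying either empty vector or the construct, under identical selection. Harm from the construct in wild type supports excess dosage. Slow growth with empty vector implicates the backbone or antibiotic, so reduce selection or change vectors.
2. Measure expression against wild type in several fresh isolates by RT-qPCR or immunoblot, and size about 200 cells from each. Severity that tracks expression strengthens the dosage explanation.
3. In a cyanobacterium, try less antibiotic even if the empty-vector strain is healthy, since strong selection may favor more plasmid copies. Test twofold dilutions to about a thirtieth of the usual dose, with plasmid-free controls to check selection. Judge growth and lysis over several subcultures, because harm can be delayed.
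4. Check downstream transcripts in the mutant. If they are disturbed, make an in-frame deletion or supply the affected genes together.
5. Repeat the complementation from a neutral chromosomal site with the native promoter, or titrate an inducible promoter starting with no inducer. If that fails, restore the gene at its original locus. A defect that persists then suggests a secondary mutation.

Freeze isolates early and avoid choosing only the largest colonies, which may have inactivated the construct. A convincing rescue should restore both growth rate and size distribution.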